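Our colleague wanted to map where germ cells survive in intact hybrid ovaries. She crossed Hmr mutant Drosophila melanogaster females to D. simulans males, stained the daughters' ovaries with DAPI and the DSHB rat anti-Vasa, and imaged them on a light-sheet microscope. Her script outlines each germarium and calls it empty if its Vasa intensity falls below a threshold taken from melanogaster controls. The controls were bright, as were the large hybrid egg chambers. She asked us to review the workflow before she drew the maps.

The empty calls cannot yet be trusted. This monoclonal binds melanogaster Vasa but not simulans Vasa, and in these hybrids only the simulans protein has been detectable from the germarium through stage 3. The script could therefore miss nearly every occupied germarium, and lowering its threshold will not solve that. The controls and large chambers are bright because they contain melanogaster Vasa, which appears later in hybrids. A band on a whole-ovary Western would be equally misleading.

She should repeat the work as follows.

1. Above all, obtain an antibody that stains germaria of both parental species, and confirm that it does. For a rabbit polyclonal, 1:500 after 30 minutes in 3.7% formaldehyde is a starting point, although sera differ.
2. Set laser power, exposure and threshold on hybrid germaria. Simulans Vasa may be severalfold scarcer than the melanogaster protein in hybrid ovaries, so the signal may be faint.
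3. Include the monoclonal in a second channel. Its miss rate is the number of germaria positive only with the cross-reactive antibody divided by all those positive with that antibody. This check matters because the delay is known only qualitatively, from one cross, and its cause is unknown.
4. Verify empty calls without relying on Vasa. Traffic jam marks somatic cells, while alpha-spectrin shows round spectrosomes in stem cells and cystoblasts and branched fusomes in cysts. Require both a spectrosome and niche position to call a stem cell, since differentiating cells can sit at the tip.
5. Report occupied germaria over all germaria scored, naming the antibody and explaining how ovaries were chosen for mounting.

Many germaria will probably still prove empty, because these hybrids suffer real depletion. Until she restains, however, her maps show only where melanogaster Vasa was undetectable.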